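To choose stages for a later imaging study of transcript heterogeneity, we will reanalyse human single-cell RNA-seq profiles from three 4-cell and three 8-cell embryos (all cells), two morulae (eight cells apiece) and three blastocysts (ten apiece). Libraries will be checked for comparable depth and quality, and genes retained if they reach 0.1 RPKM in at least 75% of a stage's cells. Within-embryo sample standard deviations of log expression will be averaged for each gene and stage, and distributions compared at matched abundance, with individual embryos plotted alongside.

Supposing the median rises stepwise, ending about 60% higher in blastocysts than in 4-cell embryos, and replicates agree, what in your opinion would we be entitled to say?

You could say that, in these embryos, measured expression becomes progressively more variable between cells of the same embryo from the 4-cell stage to the blastocyst, for broadly detected genes of comparable abundance. That is a reasonable basis for choosing stages to image.

The unequal cell numbers deserve a quick calculation, because a sample standard deviation runs low in small samples, which pushes in the direction of your trend. For roughly normal log expression, it averages about 92% of the true value with four cells, 96.5% with eight and 97% with ten. Identical underlying variability would therefore give an apparent rise of roughly 6%, nearly all of it at the first step. Correcting for this turns your 60% into about 50%, leaving the conclusion intact. Estimates from four cells are also noisy, but taking the median over thousands of genes removes much of that noise.

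Comparable library quality and matching by abundance make the stages fairer to compare, and agreement between embryos shows that one unusual specimen is not driving the pattern. The blastocyst value includes any differences between emerging lineages, which are part of within-embryo heterogeneity as you have defined it.

I would image 4-cell embryos and blastocysts for the largest expected contrast, adding an intermediate stage if you want to follow how the increase develops.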